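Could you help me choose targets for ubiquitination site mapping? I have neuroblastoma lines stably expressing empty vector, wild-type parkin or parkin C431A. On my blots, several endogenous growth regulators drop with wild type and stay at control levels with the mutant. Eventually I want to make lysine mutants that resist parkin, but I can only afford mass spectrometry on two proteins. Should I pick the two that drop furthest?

A fainter band can mean less synthesis or faster destruction, and parkin causes both. Mutating C431 can also remove its transcriptional repression, so your candidates may not be substrates.

Before choosing, put an N-terminal nuclear export signal on intact parkin. Verify nuclear depletion, match wild-type expression to it, and measure each candidate's protein and mRNA against empty vector. Prioritize proteins that the fusion lowers without lowering their mRNA, then confirm binding and shortened half-life before mapping. This approach has limited validation and misses nuclear degradation, so check half-lives before discarding the others.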